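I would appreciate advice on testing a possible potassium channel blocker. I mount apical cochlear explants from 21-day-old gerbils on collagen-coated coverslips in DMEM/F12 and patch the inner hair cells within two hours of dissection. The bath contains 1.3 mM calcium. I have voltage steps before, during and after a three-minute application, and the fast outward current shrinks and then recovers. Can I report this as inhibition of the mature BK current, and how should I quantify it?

Fast outward currents like these arise when depolarisation opens the BK channels of mature inner hair cells. Days of culture in millimolar calcium can abolish them by suppressing resting transduction, but your cells are recorded within two hours, so that regression has had no time to develop. Keep your solutions and proceed normally. Measure current near −25 mV, 0.7–1 ms after stepping from −84 mV, and calculate percentage inhibition as 100 × (1 − drug/baseline) for each cell. With stable series resistance, the recovery supports reporting reversible inhibition of BK current.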